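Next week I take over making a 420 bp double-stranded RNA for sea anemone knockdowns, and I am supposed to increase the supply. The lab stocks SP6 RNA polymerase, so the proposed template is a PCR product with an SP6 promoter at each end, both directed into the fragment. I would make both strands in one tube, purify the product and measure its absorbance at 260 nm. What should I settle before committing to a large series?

I need to settle the promoter layout. In one-tube T7 transcription in vitro, outward-facing promoters with a target copy each give about three to seven times more duplex than an inward-facing pair at this length. I can't assume that SP6 behaves alike, but if it does, our design would forfeit most of the RNA we could have.

So I will set up a small comparison. The alternative template will carry the target, a leftward SP6 promoter, a 225 bp spacer, a rightward SP6 promoter and the target again. Both copies must point the same way, or I will make one strand twice. I will verify them after cloning and cut just beyond each, so that transcription runs off the ends as it does with our PCR product.

I will transcribe equal molar amounts of both templates under our conditions. Each product will get identical DNase treatment, RNase T1 trimming of single strands, and purification. Then I will compare absorbance and the full-length band on a native gel.

If the outward design clearly wins, I will switch. Otherwise, I will keep the PCR template.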